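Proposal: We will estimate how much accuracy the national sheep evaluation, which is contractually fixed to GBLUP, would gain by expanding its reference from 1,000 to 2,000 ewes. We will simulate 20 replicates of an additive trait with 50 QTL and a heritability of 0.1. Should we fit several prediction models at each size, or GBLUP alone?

Review: With so few causal loci, a model that treats all predictors alike can be overtaken by one that picks out the strongest. That is probably why a tuned random forest can beat GBLUP at about 50 additive QTL, particularly with references this small and heritability this low. It loses that lead as QTL are added, while GBLUP holds steady.

A forest might well win here too. But that matters only if the model is open to choice, and your contract settles it. No forest result could change what the extra ewes contribute to GBLUP. Fit GBLUP alone, nest the smaller reference within the larger, and report the mean paired gain with its standard error.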